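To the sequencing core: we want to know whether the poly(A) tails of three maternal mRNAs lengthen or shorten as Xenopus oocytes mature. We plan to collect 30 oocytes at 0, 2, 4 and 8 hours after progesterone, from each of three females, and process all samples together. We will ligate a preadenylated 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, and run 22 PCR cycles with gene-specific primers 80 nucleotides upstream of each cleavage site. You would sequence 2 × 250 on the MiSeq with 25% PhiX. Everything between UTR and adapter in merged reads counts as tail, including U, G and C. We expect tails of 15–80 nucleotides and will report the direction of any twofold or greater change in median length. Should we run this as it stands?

My first question is whether the reads can span your tails. An 80 nucleotide stretch of UTR plus an 80 nucleotide tail is 160 bases, and assuming about 50 more for primer and adapter, each 250 base read still covers the insert. Tails could run well beyond your expected range before merging became limited by length.

The homopolymer is the next concern. Polymerase slippage and declining base quality blur individual lengths, and PCR tends to favor shorter molecules. That would matter for differences of a few nucleotides, but you are comparing medians of the same amplicon, processed together, and calling only changes such as 20 to 40 or 80 to 40. A borderline change could fall just under your threshold, but a reversal of direction is very unlikely. The 25% PhiX addresses low base diversity, and counting U, G and C prevents a miscall or a real mixed tail from cutting the measurement short.

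Could the preparation hide one class of tail? Oligo(dT) selection or priming would, but you are ligating to total RNA and priming from the adapter, so even tailless molecules can be captured. Deadenylated messages are also unusually stable in Xenopus oocytes, which makes it unlikely that shortening would be concealed by decay. A nearby alternative cleavage site would show up as templated sequence in the reads, where a gel assay might mistake it for a tail change.

As for the biology, females differ in how quickly their oocytes respond to progesterone, but eight hours normally spans maturation. Pools of 30 average over individual oocytes, and three females, each with her own starting sample, show whether the direction repeats.

None of these concerns undermines the comparison you intend to report, and I am confident that the design can resolve the direction of changes that large. Yes, run it as it stands.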